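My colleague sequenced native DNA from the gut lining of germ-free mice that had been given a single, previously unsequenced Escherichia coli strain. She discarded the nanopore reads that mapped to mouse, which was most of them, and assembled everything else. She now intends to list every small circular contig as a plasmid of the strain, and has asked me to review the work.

That list could report mouse DNA as plasmids, because host repeats slip past alignment and can assemble into circles. She should also demand a bacterial signature: Dam 6-methyladenine, which mice lack and which can be read without a reference. I recommend basecalling for that modification and reassembling only unmapped reads with at least three confidently called Dam sites, half or more methylated. This threshold is provisional, so she should confirm that mouse reads almost never meet it. Any original circle that is unmethylated and matches mouse repeats should come off her list.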